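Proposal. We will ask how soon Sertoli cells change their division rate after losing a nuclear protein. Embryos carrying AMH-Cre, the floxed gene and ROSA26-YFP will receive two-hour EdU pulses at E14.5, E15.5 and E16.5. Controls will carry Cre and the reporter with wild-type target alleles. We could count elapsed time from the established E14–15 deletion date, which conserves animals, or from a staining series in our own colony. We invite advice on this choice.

Review. An effect of Cre itself on division would be the common objection, but the controls carry Cre too. My concern is that the answer is a time interval whose zero might be taken from the literature.

Dates of that kind mark the first successful look. They move with the ages sampled and the sensitivity of the test, and the event itself can be considerably older. Any delay measured from such a date then comes out too short.

Here a change at E14.5 would seem immediate, suggesting direct control of the cell cycle, when the cells might have lacked the protein for a day. The first response could also fall before any of the pulses.

I recommend the staining series. This transgene can label essentially all Sertoli cells by E12.5, and a target such as NR5A1 can be gone by E13.5. Experience differs across laboratories, and your protein may be more stable, so both events need checking. Collect daily from E11.5 to E14.5, with PCR sexing at E11.5, which is not a proven negative. Score reporter activation and protein loss separately in each embryo, and confirm target excision by PCR on sorted YFP-positive cells. Report each transition as an interval between stages, and move the first EdU pulse to the last stage at which the protein is still present.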